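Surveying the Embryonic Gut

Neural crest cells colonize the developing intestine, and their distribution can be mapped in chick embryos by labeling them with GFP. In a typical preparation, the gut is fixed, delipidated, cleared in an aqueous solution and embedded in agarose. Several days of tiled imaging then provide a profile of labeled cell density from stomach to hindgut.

For acquisitions this long, the matching solution, agarose and imaging bath should all contain 1% EDTP by weight. This compound, known as Quadrol, must not be confused with EDTA. Unprotected GFP weakens even between exposures, so reducing laser power alone can leave the last segments looking falsely underpopulated. Equilibrating the gut with EDTP raises brightness and slows the loss, while its presence in the bath prevents washout. Exposure must still be limited. Because long-term protection is not well measured, first follow treated and untreated gut pieces for the full imaging period.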